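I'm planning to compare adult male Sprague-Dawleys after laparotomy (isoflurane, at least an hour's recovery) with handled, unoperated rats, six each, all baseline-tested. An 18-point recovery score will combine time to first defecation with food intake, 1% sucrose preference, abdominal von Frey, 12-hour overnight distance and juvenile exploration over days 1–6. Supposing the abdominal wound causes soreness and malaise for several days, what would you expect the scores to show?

I'd expect the laparotomy rats to score clearly below controls, lowest on days 1–2 and climbing towards baseline by about days 5–6, while controls stay near the top. Soreness and malaise should delay defecation, lower abdominal von Frey thresholds and reduce eating, overnight distance, social exploration and probably sucrose preference.

Could isoflurane be doing this, since only the operated rats get it? It would have to act for days, and it's exhaled quickly with almost no metabolism. It might nudge the first defecation or first night's behaviour, but couldn't explain several days of deficits with abdominal tenderness. I'd read that gap as surgical recovery, with wound sensitivity probably resolving last.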